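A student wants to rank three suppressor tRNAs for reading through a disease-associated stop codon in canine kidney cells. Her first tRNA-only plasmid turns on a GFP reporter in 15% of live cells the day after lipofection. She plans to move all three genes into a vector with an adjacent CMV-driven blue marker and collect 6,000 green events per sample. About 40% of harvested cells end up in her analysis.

**1. Can she plan around 15%, provided the blue signal looks healthy?**

No. An active Pol II cassette can reduce the output of a Pol III gene on the same plasmid, leaving severalfold fewer green cells. The blue percentage and the intensity of the remaining green cells may both be nearly normal, so neither would warn her. She could end up rejecting a useful tRNA because of its vector. Tandem and convergent arrangements share this problem.

**2. What should she build, and how many cells should she allow?**

She should leave each tRNA on a plasmid of its own and supply the blue marker by co-transfection. She should also inspect the backbones for other Pol II units, such as a mammalian resistance gene. If she must combine the genes, a weaker marker promoter is worth testing.

For a combined vector, a cautious starting allowance is one tenth of her present fraction, or 1.5%.

Cells to harvest = desired events ÷ (positive fraction × recovery).

This gives 6,000 ÷ (0.015 × 0.4), or one million cells per sample. The factor of ten is only a margin to use until she has measurements.

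**3. How can she find out what happens in her own cells?**

She should take one tRNA and transfect it alone, joined to the marker, and mixed with a separate marker plasmid. Copy numbers should match, with promoterless filler evening out the mass. Marker alone reveals background readthrough, while a combined vector with a disabled Pol II cassette shows whether added length matters.

She should sample early and at her endpoint, since the gap can widen. Green percentage among all live cells, recorded apart from brightness, then replaces 1.5% in the formula and shows whether co-transfection preserves activity. The check is necessary because support for the effect comes from short-term readthrough in one human line, and dog cells may differ.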